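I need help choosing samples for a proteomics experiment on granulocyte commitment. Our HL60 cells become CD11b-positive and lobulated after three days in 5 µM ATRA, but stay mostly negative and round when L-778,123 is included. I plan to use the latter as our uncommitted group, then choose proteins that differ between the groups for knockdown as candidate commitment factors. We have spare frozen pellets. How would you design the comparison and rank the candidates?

Your ranking depends on the label "uncommitted," which is probably wrong. HL60 cells kept in L-778,123 lack normal surface CD11b and lobes even while inducing granulocytic genes. You could spend your knockdowns on trafficking or nuclear shape while believing you were studying commitment. Establish the cells' state first.

1. Run RT-qPCR for ITGAM, ITGB2 and JAML on the spare pellets for an early answer.
2. Grow independent sets of untreated, inhibitor-only, ATRA-vehicle and ATRA-inhibitor cultures. Include second flasks of the last two, and transfer those after washing to medium without either agent at 24 hours. Your ATRA dose is sufficient for that pulse.
3. Measure the transcripts on Day 3, preferably adding genes that ATRA lowers or leaves alone. Confirm that your reference holds steady, since RNA content and ribosomal expression decline with differentiation. Compute ΔCt as target minus reference, ΔΔCt as sample ΔCt minus untreated ΔCt, and fold change as 2^(−ΔΔCt).
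4. Assign labels from those results. If continuously treated cells mirror the ATRA control and far exceed untreated and inhibitor-only cells, they are differentiating. Reserve "blocked" for viable cells without induction. There is no established cutoff, so compare partial responses with your variation between experiments. Growth arrest is no guide, because the inhibitor causes it unaided.
5. Assay surface markers and respiratory burst with and without washout, and count lobes separately. Expect washed cells to gain markers and burst while keeping round nuclei. You need both lines of evidence, because RNA cannot prove maturity and recovery cannot rule out a reversible block.

If the program is intact, rank differentiation candidates by changes shared between ATRA versus untreated and combination versus inhibitor alone. Use your original contrast to study drug effects within differentiating cells, and the washout pair to explore lobulation. Treat mechanisms cautiously, since the evidence covers one inhibitor in one line, the trafficking defect is inferred, and the proposed additional target, GGTase III, rests on docking.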